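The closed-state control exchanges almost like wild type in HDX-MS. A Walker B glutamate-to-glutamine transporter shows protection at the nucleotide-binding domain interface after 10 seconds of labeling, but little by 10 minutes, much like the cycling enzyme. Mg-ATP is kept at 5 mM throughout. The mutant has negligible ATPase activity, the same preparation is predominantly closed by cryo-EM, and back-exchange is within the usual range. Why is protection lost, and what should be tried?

Most likely the mutant is closed most of the time but opens briefly and repeatedly. Cryo-EM reports the population at one instant, whereas deuterium uptake accumulates over every opening. The mutation blocks hydrolysis, but the dimer can still separate without it. In some transporters the mutant stays closed for many minutes, while in others it reopens about as fast as cycling wild type. If it is open 5% of the time, an amide that exchanges in 5 seconds when open will take about 100 seconds, so it looks protected at 10 seconds and fully exchanged at 10 minutes.

I would proceed in this order:

1. Inspect the isotope envelopes you already have. A single envelope drifting upward fits brief openings or local fluctuations within the closed dimer. Two envelopes, with the heavier one growing, suggest long-lived openings or irreversible loss of the closed state.
2. Sample more densely at early times, such as 3, 10, 30, 100 and 300 seconds, with apo mutant and cycling wild type alongside. Compare how far the curves shift in time, since their endpoints will converge. Labeling near 0 °C slows chemical exchange roughly tenfold or more, though it can also shift the conformational equilibrium.
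3. Check that the closed state survives your labeling conditions. Dilute into the equivalent H2O buffer, wait 10 minutes, then give a 10 second deuterium pulse. This is the quickest discriminating experiment, because retained protection points to reversible opening. Lost protection means the sample is changing, so match the detergent, lipid, substrate and temperature to the cryo-EM conditions.
4. If you need a longer-lived closed control, test wild type trapped with Mg-ATP and about 1 mM orthovanadate, or try beryllium fluoride. Confirm ATPase inhibition and keep the trapping agent in the labeling buffer. These complexes may reopen more slowly, but their nucleotide state differs from the mutant's, and vanadate can leave some transporters mostly open. Run them beside the mutant, and switch only if interface protection is at least as strong early on and clearly lasts longer.

If the pulse test is fine, keep the mutant as your control and base the comparison on early time points. Cycling wild type may itself spend much of its time closed at 5 mM ATP, so apo is the more informative reference.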